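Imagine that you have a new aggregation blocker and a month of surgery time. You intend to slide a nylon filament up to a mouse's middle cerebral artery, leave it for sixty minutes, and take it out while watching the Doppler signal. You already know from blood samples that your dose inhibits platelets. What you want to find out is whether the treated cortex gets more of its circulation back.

Flow after a bare filament comes out can climb most of the way to baseline by itself. So where would your drug's effect show? You need a deficit that platelets help maintain. Take your heat-blunted filament, dip it again and again in fibrillar collagen at 1 mg/ml, and air-dry it, leaving about 5 µg behind. Collagen switches platelets on, and untreated recovery may now reach only about a third. That figure is tentative, so run vehicle mice with matched bare and coated filaments, and see the lasting deficit before you test your blocker.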